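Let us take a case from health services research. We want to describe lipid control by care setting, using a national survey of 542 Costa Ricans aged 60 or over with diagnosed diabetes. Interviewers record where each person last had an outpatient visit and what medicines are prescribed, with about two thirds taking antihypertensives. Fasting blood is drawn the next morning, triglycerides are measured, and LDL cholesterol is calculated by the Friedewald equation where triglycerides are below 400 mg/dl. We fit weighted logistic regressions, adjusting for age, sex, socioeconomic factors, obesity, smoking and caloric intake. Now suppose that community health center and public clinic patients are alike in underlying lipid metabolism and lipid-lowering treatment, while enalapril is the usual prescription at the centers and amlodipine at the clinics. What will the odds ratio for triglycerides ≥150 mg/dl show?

We first ask whether the difference in prescribing could move triglycerides, since some blood pressure drugs do. Thiazide diuretics and older beta blockers can raise them, and if one setting favored those drugs, we might mistake a side effect for poorer lipid care. Here, however, we are comparing an ACE inhibitor with a dihydropyridine calcium channel blocker. Both enalapril and amlodipine are essentially lipid neutral, and neither interferes meaningfully with the usual enzymatic assay at therapeutic doses. Any residual difference of a few percent, confined to the people taking them, would carry very few across the 150 mg/dl line.

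We also measure triglycerides directly, so the Friedewald limit of 400 mg/dl removes nobody from this outcome. With similar metabolism, similar lipid treatment and the same fasting protocol, the two groups should have about the same proportion above the cutoff.

We therefore expect an adjusted odds ratio close to 1 for centers versus clinics, departing from it only by sampling error, with a confidence interval that will most likely include 1.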